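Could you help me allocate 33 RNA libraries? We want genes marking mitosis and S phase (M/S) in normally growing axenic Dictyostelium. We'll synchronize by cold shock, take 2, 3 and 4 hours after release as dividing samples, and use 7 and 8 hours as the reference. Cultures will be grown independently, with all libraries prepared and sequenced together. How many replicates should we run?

Batch effects would be most people's first concern, but processing everything together largely deals with them.

Before counting replicates, notice that your definition of a normal state comes from cells just released from a stress, and is timed by what they visibly do. Such cells can be closely aligned yet physiologically unusual, and the expression that prepares an event may be over when the event appears. Replication only makes that bias more precise.

After cold release, the first division poorly reflects ordinary M/S expression, probably an aftereffect of the cold. Your dividing samples straddle the 3-hour peak of G2 growth genes, so you could confidently declare ribosomal protein genes to be M/S markers.

Spend the libraries on three cultures, each sampled hourly from 0 to 10 hours. Define M/S from the run-up to the second division, about 5–7 hours, against 3 hours, leaving 0–2 hours out of the contrast. Since those windows are thinly supported, confirm them by testing each hour's peaking genes for overlap with markers from unsynchronized single cells. Use your three replicates to select genes that peak in the confirmed window and are significantly above the reference.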